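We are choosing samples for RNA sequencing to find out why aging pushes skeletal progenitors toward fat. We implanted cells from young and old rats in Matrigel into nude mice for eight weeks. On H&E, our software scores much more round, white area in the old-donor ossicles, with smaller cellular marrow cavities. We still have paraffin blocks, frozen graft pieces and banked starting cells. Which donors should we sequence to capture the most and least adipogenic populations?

Hold off on selecting donors until you have confirmed that the white area is fat. Unresorbed Matrigel can leave adipocyte-shaped spaces after two months, so your ranking might reflect gel clearance and send you after unrelated genes.

Stain sections from every donor for perilipin, and apply Oil Red O to the frozen pieces, since the paraffin blocks have lost their lipid. Include identically handled adipose tissue. Rescore using only perilipin-rimmed spaces, with lipid staining in agreement. Spaces negative for both, when controls work, are probably matrix and should be excluded. Then check that the adipocytes carry a rat marker such as RT1a, because the host can also supply fat.

Before using cavity size as a marrow score, rule out inflammatory infiltrate by looking for sinusoids, megakaryocytes and developing blood lineages alongside native marrow.

Choose donors from the extremes of confirmed, donor-derived adipocyte area divided by graft area. If there is none, these grafts cannot rank adipogenic potential, although the cells may make fat under other conditions.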